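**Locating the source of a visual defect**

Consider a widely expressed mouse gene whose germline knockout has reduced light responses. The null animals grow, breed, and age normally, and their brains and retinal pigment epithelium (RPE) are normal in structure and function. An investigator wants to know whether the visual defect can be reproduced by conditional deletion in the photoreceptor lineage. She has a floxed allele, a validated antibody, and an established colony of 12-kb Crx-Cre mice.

Use the established colony and carry out an ordinary conditional knockout. Mate Cre-positive flox/+ animals with flox/flox partners. If the loci are unlinked, a quarter of the offspring will be knockouts and another quarter will be Cre-negative flox/flox controls. Verify protein loss on retinal sections, then compare electroretinograms alongside histology from the same age. Examine bipolar cells in the stained sections, since they also express Crx.

A different driver would be needed if the gene were essential throughout the body. The 12-kb transgene is active in the RPE and parts of the brain, and removing a vital function with it can produce a whorled retina and a stunted animal. The photoreceptor requirement then looks broader than it is. The 219-kb BAC-Crx-Cre, which spares the RPE, is the appropriate choice for those genes.

Here the germline knockout has already settled the matter. The RPE, brain, and body tolerate complete absence of the gene, so incidental recombination in those places gives no reason to rebuild the colony. Wide expression alone does not create the problem.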